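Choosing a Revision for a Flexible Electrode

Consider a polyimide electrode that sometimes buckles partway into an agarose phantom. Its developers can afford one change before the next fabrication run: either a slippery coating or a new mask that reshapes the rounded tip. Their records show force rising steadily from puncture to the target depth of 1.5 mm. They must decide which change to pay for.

A quick decision for the coating would treat the entire rise as friction, and could leave the buckling unsolved. A blunt tip can drive conical cracks and compact the gel in its path. Over this distance, the resulting slope can be tens of times that of a thin, pointed tip, whose straight crack advances under a nearly level load. Yet where friction dominates, lubrication can remove most of the peak force.

To choose, record video of bare and lubricated electrodes entering the gel, marking cracks with DiI at 2 mg/mL in ethanol. Both need imaging because lubrication may itself change the fracture. Measure force on the way out as well, and group the runs by crack shape before comparing slopes. Persistent cones and a steep rise favor the new mask. Straight cracks, substantial withdrawal force and a large benefit from lubricant favor the coating.

Agreement between laboratories is incomplete, so verify the choice on a prototype. A gel that matches the stiffness of tissue may also fracture differently from it.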